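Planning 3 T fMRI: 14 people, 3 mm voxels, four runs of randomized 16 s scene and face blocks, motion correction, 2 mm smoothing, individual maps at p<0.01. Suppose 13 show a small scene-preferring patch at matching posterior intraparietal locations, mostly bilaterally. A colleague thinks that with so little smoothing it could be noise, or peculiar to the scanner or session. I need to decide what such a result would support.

The obvious reading is that posterior intraparietal cortex contains a small region that responds more to scenes than to faces in most people.

Noise could undo this if chance clusters were being mistaken for a region. At an uncorrected p<0.01, roughly one null voxel in a hundred passes, and light smoothing leaves maps speckled, so one small patch in one person would mean little. However, false positives fall in different places in different people. Even allowing a generous one-in-five chance of a spurious patch at that location in each person, we would expect about three of 14, and the chance of 13 or more would be well below one in a million. Finding it mostly in both hemispheres strengthens the case. Light smoothing also suits a small target, which a wide kernel would dilute.

A scanner or session effect would have to follow the scene blocks specifically. Drift and coil sensitivity do not track a randomized block order over four runs, and each participant is a separate session with a different head position. Residual motion is likewise a poor explanation for a focal, bilateral effect of the same sign at matching anatomy.

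The obvious reading holds. The result would support a scene-preferring patch, relative to faces, that is consistent across individuals. We should report it that way and show the individual maps, with no need for heavier smoothing or a second scanner to justify that claim.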